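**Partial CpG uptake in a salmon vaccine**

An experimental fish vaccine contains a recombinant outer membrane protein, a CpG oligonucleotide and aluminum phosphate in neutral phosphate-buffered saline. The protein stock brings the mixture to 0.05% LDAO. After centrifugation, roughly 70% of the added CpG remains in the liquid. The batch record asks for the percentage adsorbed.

Suspect detergent incompatibility first, because negatively charged aluminum phosphate should bind little CpG. This much LDAO can apparently precipitate CpG without visible cloudiness, even in neutral saline and in aluminum-free controls.

Reports are limited and mixed, so confirm it locally. Process aluminum-free CpG with and without LDAO exactly like the vaccine, then divide the first supernatant concentration by the second. If recovery falls short beyond replicate error, reduce LDAO and retest, including with protein. Only once recovery is complete should you record adsorption as 100 × (1 − sample concentration/control concentration).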